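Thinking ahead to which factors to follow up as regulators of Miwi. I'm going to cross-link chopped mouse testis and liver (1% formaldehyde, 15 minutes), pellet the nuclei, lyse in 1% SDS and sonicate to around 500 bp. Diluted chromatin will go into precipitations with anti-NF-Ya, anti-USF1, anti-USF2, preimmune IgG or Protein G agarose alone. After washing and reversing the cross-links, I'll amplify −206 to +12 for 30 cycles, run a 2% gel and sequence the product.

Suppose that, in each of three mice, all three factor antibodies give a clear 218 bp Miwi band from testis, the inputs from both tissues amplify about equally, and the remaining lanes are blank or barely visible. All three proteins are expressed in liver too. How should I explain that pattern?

The first thing I'd ask is whether liver could be blank for a technical reason. Equal inputs show that the promoter DNA is present and amplifiable, but not that liver chromatin precipitates equally well. However, to create this pattern, poor fixation or epitope recovery would have to nearly abolish three different precipitations in every liver while sparing every testis. That is unlikely with these ordinary conditions, and amplifying a known liver NF-Y or USF target from the same eluates would check it.

Resolution is the other limit. With 500 bp fragments, a factor bound a few hundred bases outside your amplicon could still bring it down, and sequencing confirms only the product's identity. That matters for assigning exact sites, but hardly affects your choice of candidates. The blank IgG and bead lanes also argue against nonspecifically sticky testis chromatin.

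I'd read the pattern as tissue-specific occupancy: NF-Y, USF1 and USF2 associate with the Miwi promoter region in testis, with little or no binding in liver. Their expression in liver is no contradiction, because binding also requires an available site. Most likely, this germline promoter is CpG-methylated and in closed chromatin in liver, but unmethylated and open in Miwi-expressing spermatocytes and round spermatids. Methylation of the central CpG in an E-box can directly inhibit USF binding, whereas the CCAAT core has no CpG, so NF-Y would more likely be excluded by chromatin packing. All three are worth following up, although occupancy alone doesn't establish regulation or simultaneous binding. I'd next compare promoter methylation in sorted germ cells and liver by bisulfite sequencing, then test CCAAT and E-box mutations in a reporter.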